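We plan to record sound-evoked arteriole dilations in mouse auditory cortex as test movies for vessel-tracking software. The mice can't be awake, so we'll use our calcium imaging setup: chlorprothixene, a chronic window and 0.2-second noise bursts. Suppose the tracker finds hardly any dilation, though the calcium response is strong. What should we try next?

Your test assumes that there is a real event to detect, in an animal medicated for another kind of recording. Drugs can uncouple a response from its trigger, so seeing the trigger doesn't prove that the response followed. Your neurons may fire while the vessels barely move, and you'd end up retuning an accurate tracker until it reported noise.

Chlorprothixene can suppress arteriolar dilation almost completely while sparing wide-field calcium signals, and stretching the sound to 2 seconds doesn't rescue it. Reports from other labs are mixed, so test this before touching the code. In a fresh session without chlorprothixene, maintain about 1% isoflurane, avoiding the reported blunting above roughly 1.5%. Let the baseline settle, play 2 seconds of 80 dB white noise, and record long enough for a delayed peak. Measure some vessels by hand: they should widen clearly more than during silent trials.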